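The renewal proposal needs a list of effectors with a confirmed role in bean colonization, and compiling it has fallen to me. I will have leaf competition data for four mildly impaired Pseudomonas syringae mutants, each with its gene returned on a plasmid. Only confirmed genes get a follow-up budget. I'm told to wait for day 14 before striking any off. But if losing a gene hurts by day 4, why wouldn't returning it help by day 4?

The reason is unsettled. A plasmid may supply the gene at the wrong dose or expression level for early growth. Or carrying the vector may cost enough during rapid multiplication to hide the benefit.

I don't have to choose, because late sampling works either way. In bean leaves, plasmid rescue of subtle effector mutants trails the defect. I should expect none at day 4, partial rescue at best at day 7, and much or all of the deficit recovered by day 14. An early list would therefore drop genes that deserve funding.

I need native-promoter constructs, with each complemented strain and its empty-vector mutant competed separately, 1:1, against wild type. For three replicates and a repeat experiment, I'll divide the harvested mutant-to-wild-type ratio by the inoculum ratio. The empty-vector comparison matters because a defect can fade unaided, so two indices near 1 leave a gene unresolved. I also won't claim that late rescue shows early growth was repaired.

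I'll draft the list after day 14 and confirm each gene whose complemented index significantly exceeds its empty-vector index.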